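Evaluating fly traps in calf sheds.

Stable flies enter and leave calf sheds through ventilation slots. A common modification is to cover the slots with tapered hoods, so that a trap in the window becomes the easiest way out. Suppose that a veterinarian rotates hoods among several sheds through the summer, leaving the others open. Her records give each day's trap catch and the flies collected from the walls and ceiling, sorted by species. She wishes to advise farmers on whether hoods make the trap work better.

A quick comparison of percentages could credit the hoods with captures that never happened. The trap's share is T/(T+R), where T is the trap count and R is the number left in the shed. It rises whenever R falls proportionally more than T. Starting from equal counts, losing a little over half of R adds about 20 points with no change in T. Hoods could do this simply by making entry harder, and neither rotation nor a small P value would reveal it. Examine the counts before proposing any mechanism.

First, set out T, R and T+R per shed-day for hooded and open slots. Keep species apart, since they may respond differently.

Second, estimate a hooded-to-open ratio and confidence interval for each count, using a model that allows for shed, calf group and date. This is the decisive step, because the ratio for T says whether the trap caught more.

Third, find the source of the percentage change. With pooled counts, the share's odds ratio is the trap ratio divided by the shed ratio. A trap ratio near one leaves the shed count responsible for nearly all of it.

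Fourth, choose words that fit. When T is similar or lower and R is down, say that fewer flies were found in the shed and that no increase in capture was shown. A lower total despite blocked exits makes restricted entry a possible explanation. When T is up and the total is steady or higher, diversion is plausible.

Finally, inspect any percentage calculated against control sheds in the same way, since hooding the controls changes that denominator too. Give farmers the figures for the arrangement most like their own buildings, noting that escaped flies went uncounted.

Support for this pattern comes from short mosquito trials with wide intervals, and results elsewhere are mixed. Real gains remain possible, so check locally by repeating the counts in another season.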